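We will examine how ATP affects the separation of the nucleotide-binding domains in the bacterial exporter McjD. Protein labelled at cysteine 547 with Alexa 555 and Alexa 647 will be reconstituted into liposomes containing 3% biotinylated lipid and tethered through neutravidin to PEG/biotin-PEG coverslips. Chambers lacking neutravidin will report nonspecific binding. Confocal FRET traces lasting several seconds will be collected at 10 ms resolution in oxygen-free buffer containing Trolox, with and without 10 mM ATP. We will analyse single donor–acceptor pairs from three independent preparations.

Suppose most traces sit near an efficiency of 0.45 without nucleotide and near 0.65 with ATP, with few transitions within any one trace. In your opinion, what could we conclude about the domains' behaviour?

If we ended up wrong despite clean neutravidin-free chambers, what could they have missed? They cannot tell us whether the surface restrains the protein and makes the traces artificially quiet. But we tether through lipid, leaving McjD free in a bilayer above PEG. Surface contact would have to restrain most molecules while still allowing their response to ATP, which is unlikely.

We could more easily overread the quiet traces. Motion much faster than 10 ms averages into one level, while states lasting longer than our few seconds rarely show a transition. That limits what we can say about rates, but cannot create the shift between conditions. Taking a Förster radius of roughly 5 nm, we get an approach of about 0.7 nm between the dyes, a reasonable size for domain closure, though only a rough estimate.

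So we can conclude that ATP shifts most transporters from a state with separated nucleotide-binding domains to one with them closer together, consistent with ATP-induced dimerisation. Each state appears stable for seconds at our resolution. We cannot exclude faster fluctuations, extract reliable switching rates from so few transitions, or equate closure with hydrolysis or transport.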